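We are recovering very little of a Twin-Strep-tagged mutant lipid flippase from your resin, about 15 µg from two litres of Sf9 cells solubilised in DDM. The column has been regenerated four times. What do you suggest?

The likeliest cause is that little soluble flippase is reaching the column, as mutants often express or fold poorly. Four regenerations should normally be tolerated, and DDM is compatible with the resin. To locate the loss, blot equivalent proportions of whole cells, solubilised supernatant, pellet, flow-through, wash and eluate, plus a little resin extracted with SDS. Warm the samples at 37 °C, since boiling can aggregate flippases.

If the signal is already weak in the cells, check the virus stock, compare harvests at 48, 60 and 72 hours, and coexpress the CDC50 partner if your flippase needs one. A small wild-type culture alongside will show whether the mutation is responsible. If the protein stays in the pellet, try 1% DDM with 0.1 to 0.2% CHS for one to two hours at 4 °C, with 10% glycerol and protease inhibitors. LMNG with CHS is a good alternative.

If it is in the flow-through, suspect biotin carried over from the insect medium. Wash the cells in PBS and isolate membranes first, or block the biotin with avidin. Keep the pH at 7.5 to 8 and bind in batch for one to two hours, as large membrane proteins bind slowly. Testing the same extract on a little fresh resin will settle whether the column is worn. Check the regeneration method too: Strep-Tactin should turn evenly red with HABA, which must then be washed out, whereas Strep-Tactin XT is regenerated with fresh 10 mM NaOH or 3 M magnesium chloride.

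If it remains on the resin, use fresh 2.5 to 5 mM desthiobiotin for Strep-Tactin or 50 mM biotin for XT, recheck the pH, and pause for 10 to 15 minutes between fractions. Keep about 0.03% DDM in all wash and elution buffers to prevent precipitation.

If wild type purifies well and the mutant stays low, you may need to scale up or try expression in HEK cells. If yours is a P4-ATPase mutated at the phosphorylated aspartate, that change may itself lower expression of both subunits, depending on the pump and host. If you only need an inactive control, test Glu to Gln in the DGET motif at small scale, as it blocks dephosphorylation instead and may yield better.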